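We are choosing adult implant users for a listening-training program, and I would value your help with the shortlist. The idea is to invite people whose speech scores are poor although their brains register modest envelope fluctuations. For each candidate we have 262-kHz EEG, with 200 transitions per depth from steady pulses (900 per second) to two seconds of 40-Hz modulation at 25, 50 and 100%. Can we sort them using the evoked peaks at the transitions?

A shortlist built on those peaks would exclude many of the people you want. Transition responses are usually lost below full depth in people who still encode the modulation, and curve fitting cannot recover their thresholds.

Sort on the 40-Hz steady-state response in the two seconds that follow. Work from the mastoid across from the implant, referenced to Cz, and interpolate the unfiltered signal linearly from 100 µs before each pulse starts until 900 µs after.

Leftover artifact could put the wrong people on your list, so book twenty more minutes of recording per candidate, split among 34, 37, 40 and 43 Hz at full depth. Fit unwrapped phase lag in degrees against frequency. Slope/360 should be 0.03–0.05 seconds, and a delay near zero means the candidate cannot be measured.

For validated candidates, omit the 5% of segments with the widest voltage range and run Hotelling's T² on the complex 40-Hz coefficients. Count p < 0.05 at 25 or 50% as evidence of encoding, flagging any deeper failures.

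Treat everyone else as unresolved. This measure is not validated against perception, so test modulation detection behaviorally before turning anyone away.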